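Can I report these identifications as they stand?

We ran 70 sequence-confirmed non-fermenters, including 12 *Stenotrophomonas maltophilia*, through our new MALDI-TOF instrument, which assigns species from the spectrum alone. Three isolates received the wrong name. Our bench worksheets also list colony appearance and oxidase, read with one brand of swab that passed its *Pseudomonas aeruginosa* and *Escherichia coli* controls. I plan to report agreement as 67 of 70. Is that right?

Best answer: Yes, report 67 of 70, or 95.7%.

The swab brand would matter if your software required a separately entered oxidase result, as MicroScan's does. Some products read *S. maltophilia* as positive, and that entry alone can produce another non-fermenter's name. Your instrument uses only the spectrum, so the swab readings never reached the identification, and trying another brand could not change your figure.

List the three mismatches and investigate them as usual by checking culture purity, spectrum quality and whether the library covers those species.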